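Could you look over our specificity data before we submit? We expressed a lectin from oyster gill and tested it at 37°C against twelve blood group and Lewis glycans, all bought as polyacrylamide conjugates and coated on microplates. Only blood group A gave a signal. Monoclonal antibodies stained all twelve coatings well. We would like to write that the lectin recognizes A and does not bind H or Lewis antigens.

Before writing that, retest every candidate as both a polyacrylamide and a human serum albumin conjugate. A glycan can bind on one carrier and look negative on another, since spacer, core sugars, density and adsorption differ. Your antibodies show that the glycans are present, but your lectin may not reach them.

1. Coat both forms side by side at about 10 µg/ml, including glycan-free carriers, and verify coating.
2. Titrate the lectin at 37°C and at 4°C, where weak binding may emerge. Subtract the matching blank and compare glycans only within a carrier.
3. Test phenotyped secretor and nonsecretor saliva. Binding to group O secretor saliva would challenge your claim, although mixtures cannot identify a ligand.
4. Confirm positives by preincubation with soluble conjugate, starting near 400 µg/ml, against a non-binding conjugate control.

Write "no detectable binding" only where both carriers fail at both temperatures with working controls and saliva does not contradict them. If carriers disagree, show both and call the binding presentation-dependent. Evidence on how often this happens is thin, so let your paired plates decide.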